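A tissue engineer would naturally expect mineral in an implant to seed more mineral. Yet without a bone-inducing factor, premineralized cell-laden gels under mouse skin can be visible for three weeks and then fade from scans, perhaps because the growth factors they carry give only temporary support.

A stem cell biologist might similarly allow extra days for a pooled differentiation screen. But cells carrying the most potent factors change within a day and are then outgrown by unchanged neighbours. The mechanisms differ, but in each case time allowed for gain also permits loss.

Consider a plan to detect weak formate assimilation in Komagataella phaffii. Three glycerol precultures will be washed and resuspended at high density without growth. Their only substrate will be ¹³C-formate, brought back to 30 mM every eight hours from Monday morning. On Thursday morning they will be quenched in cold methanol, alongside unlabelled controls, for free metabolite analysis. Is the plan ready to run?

The single distant endpoint assumes that whatever is gained will be kept. Where material is continually replaced, that holds only while the supply lasts. Thursday's extraction matches the late scan, and unlabelled carbon displaces label much as unchanged cells displace the hits. Weak assimilation could therefore be reported as none.

Regular feeding does not prevent this. Under these conditions formate consumption slows, and by 72 hours serine, glycine and aspartate have lost enrichment, though methionine has not. Oxidising formate yields just one NADH, so the cells probably starve while carbon from existing biomass refills their pools.

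Move the main harvest to Tuesday morning, about 24 hours in. The exact peak is not known, so assay residual formate before every feed, and quench early if the consumption rate plunges. Accept labelling only where the unlabelled (M+0) fraction falls below the controls by more than both measurement error and replicate scatter.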